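When does a good start predict a good finish? In the freshwater animal Hydra, gadolinium multiplies the cups with which cells gulp fluid, yet dye-filled vesicles show no detectable increase. Perhaps the cups stall, or perhaps the dye goes unseen. Either way, counting cups overpredicts the harvest.

Pancreatic progenitors grown from stem cells can likewise display both standard identity markers and still yield few insulin-making cells, possibly because they have acquired a partly intestinal character. In both cases, an early stage is asked to vouch for a later one.

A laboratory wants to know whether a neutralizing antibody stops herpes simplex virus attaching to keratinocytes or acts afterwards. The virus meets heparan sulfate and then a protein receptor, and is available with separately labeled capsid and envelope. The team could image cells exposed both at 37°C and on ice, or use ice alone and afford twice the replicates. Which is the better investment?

Attachment here also has a start and a finish, and a treatment can leave the first untouched while spoiling the second. Particles on chilled cells correspond to the cups and the markers, and lasting attachment to the harvest. If cold binding records mostly the initial tether, the antibody will seem to spare attachment when it does not. Extra replicates would only make that error more precise.

Choose both temperatures, because normal binding on ice does not establish normal attachment. With cytomegalovirus, an inhibitor that does nothing in the cold can halve the particles retained in the warm. That rests on one inhibitor, so for herpes simplex it is a suspicion to test. Start with 20 minutes at 37°C, change to medium containing the same antibody, and fix 100 minutes later. Count all particles per cell, then score the fraction of capsids lacking envelope. Fewer particles would suggest impaired stable attachment, while normal counts in both arms with fewer bare capsids would support a penetration block.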